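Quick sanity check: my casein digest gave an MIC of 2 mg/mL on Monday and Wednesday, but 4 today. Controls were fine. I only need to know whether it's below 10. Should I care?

No, you're fine. Readings of 2, 2 and 4 mg/mL are within one twofold dilution, which is normal variation for an MIC assay, and all three are below 10. Even one more step up, to 8, would pass.

Report it as a median MIC of 2 mg/mL (range 2 to 4, n = 3), keeping today's result in. With good controls, there's no need to repeat it. I'd only look into it if later runs keep climbing, starting with the inoculum density and the age of the digest stock.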